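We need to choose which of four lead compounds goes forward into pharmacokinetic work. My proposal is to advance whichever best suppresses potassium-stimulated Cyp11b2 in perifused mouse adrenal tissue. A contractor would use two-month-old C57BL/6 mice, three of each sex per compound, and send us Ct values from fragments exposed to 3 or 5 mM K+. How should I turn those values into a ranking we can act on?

Each suppression value will come from comparing the potassium response under a compound with the response under vehicle, so your ranking depends on how much induction there is to remove. At 5 mM K+ for 90 minutes, female fragments roughly double their Cyp11b2 mRNA. Male fragments show no detectable induction. Half your proposed animals would therefore dilute a signal that is only about one qPCR cycle, making it easier for noise to pick the winner.

Ask the contractor to work as follows.

1. Use females, fed overnight on chow with under 0.02% potassium. The working protocol includes this diet, though it isn't known to be essential.
2. Defat and quarter the adrenals. In every mouse, one gland receives the stimulus and the other remains at 3 mM K+.
3. Supply carbogen-gassed medium at 37°C and 0.15 mL/min. After 30 minutes at 3 mM, apply the treatment for 60 minutes, then maintain it during 90 minutes of stimulation at 5 mM.
4. Calculate 2^(−ΔΔCt) for each mouse, where ΔΔCt is the reference-normalized Ct of the stimulated gland minus that of its partner.
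5. Do all of this without inhibitors first. If induction fails to appear, stop and troubleshoot. If it appears, use the spread to size the groups. Six per treatment is workable, but separating similar leads may take more.
6. Run the four leads alongside vehicle and 10 nM tacrolimus, a positive control that abolishes induction.

Rank the leads by how far they reduce mean induction relative to vehicle, working on the ΔΔCt scale with confidence intervals. Treat leads you can't distinguish as tied. If any males are included, report them separately, and don't credit a compound for a flat result that also occurs with vehicle.

Commission the female pilot now, and select a lead only from a run whose vehicle group clearly responds.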